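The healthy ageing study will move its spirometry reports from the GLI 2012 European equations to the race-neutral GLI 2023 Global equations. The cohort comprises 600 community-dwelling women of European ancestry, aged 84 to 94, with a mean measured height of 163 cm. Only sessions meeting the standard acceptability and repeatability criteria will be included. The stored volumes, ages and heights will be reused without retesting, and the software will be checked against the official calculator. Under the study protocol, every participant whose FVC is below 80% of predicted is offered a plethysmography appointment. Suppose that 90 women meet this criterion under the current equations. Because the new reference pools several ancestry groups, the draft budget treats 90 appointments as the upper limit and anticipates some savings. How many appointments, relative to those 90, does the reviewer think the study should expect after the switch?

The volumes, ages and heights stay the same, so neither retesting nor variable effort can move the count, and the calculator check should catch programming errors. A woman can cross the threshold only because her predicted FVC changes. If it falls, her percentage rises and she may lose her appointment. If it rises, she may gain one.

Pooling ancestry groups lowers predicted volumes for Europeans over most of adult life, which is the basis for the expected savings. But does that hold near ninety? The Global equations were fitted afresh, with their own age curve and height coefficient, so they are not the European values less a fixed discount. Reference data at these ages are sparse and come mostly from people of European ancestry. Weighting the groups equally cannot supply very old participants who were never measured. The pooled curve should therefore be pulled down in middle age, where other groups are well represented, and return towards European values at the far end. That removes most of my reason to expect savings.

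Height could then tip the balance. Pooling populations that differ in both stature and lung volume tends to steepen the fitted dependence on height, and 163 cm is tall for women of this age. Together with a flatter decline with age, this could lift the new prediction slightly above the old one.

A small rise would matter. With 15% of the women below the threshold, and assuming a standard deviation of about eighteen percentage points, each 1% increase in predicted FVC adds roughly six appointments. An increase of 2% would take the total just past 100, with no change in anyone's lungs.

I would expect somewhat more than 90 appointments, with about 100 as a working figure. I am only moderately sure of the direction and less sure of the size, but 90 is not a safe upper limit. Before the budget is fixed, I would run the 600 stored records through both equations, which gives the exact count.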